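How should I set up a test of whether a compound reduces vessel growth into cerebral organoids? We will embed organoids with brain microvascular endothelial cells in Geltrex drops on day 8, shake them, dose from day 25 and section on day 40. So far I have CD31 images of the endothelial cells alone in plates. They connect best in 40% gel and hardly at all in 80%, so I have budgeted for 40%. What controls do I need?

Use vehicle controls matched by batch and gel lot, but first change the gel to 80%. If droplets break, you lose samples and may confuse poor cell delivery with drug action. Even 60% breaks easily during collection and shaking.

Your images do not rule out 80%. The droplet is a temporary carrier. As it degrades and the organoid expands, endothelial cells reach the tissue, form networks on its surface and grow inward.

Mix 20 µL of cold Geltrex with 50,000 cells in 5 µL per organoid, and set for 30 minutes at 37°C. Feed with one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF. After three static days in expansion medium, shake at about 85 rpm in the maturation mixture.

Evidence for these concentrations is limited, so pilot 70%, 80% and 90% on untreated organoids at equal cell density. Count intact droplets, track their area and confirm CD31-positive ingrowth. Denser gel delivers cells later, so section some on day 25 to learn what your compound will first encounter.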